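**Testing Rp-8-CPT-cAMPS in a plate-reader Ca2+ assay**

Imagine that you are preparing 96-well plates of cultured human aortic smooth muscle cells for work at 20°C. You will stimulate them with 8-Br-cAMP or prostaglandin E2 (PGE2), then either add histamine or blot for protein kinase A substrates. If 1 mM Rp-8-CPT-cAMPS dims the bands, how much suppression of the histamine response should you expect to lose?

Expect no loss of maximal suppression. Here the antagonist eliminates phosphorylation evoked by 8-Br-cAMP and trims that evoked by PGE2, yet enough of either agonist still produces its full effect on Ca2+. Forecast the two assays individually.

Testing only a saturating dose makes the antagonist look functionally inert, so lay out complete agonist dilution series with and without it. Fit pIC50, the negative logarithm of the half-maximal molar concentration, and subtract treated from control. Expect about 0.5, meaning a roughly threefold shift (10^0.5). Record that shift, the maximum and band intensity separately.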